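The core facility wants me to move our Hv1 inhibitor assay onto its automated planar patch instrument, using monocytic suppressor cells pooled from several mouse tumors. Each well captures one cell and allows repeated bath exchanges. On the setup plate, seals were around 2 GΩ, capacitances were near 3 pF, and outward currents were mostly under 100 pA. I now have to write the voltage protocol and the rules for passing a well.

Most people would program long steps and pass wells on amplitude and Nernstian reversal. On a chip, however, leak still overwhelms tiny tails, so those filters would fail genuine cells. I will script two-second ramps from −60 to +150 mV, subtract a line fitted to each sweep's −60 to −30 mV segment, and measure near +145 mV. Stable wells will pass if acidic bath reversibly reduces the current, with a final 200 µM ClGBI addition supporting identity. Numerical cutoffs must come from this instrument's own noise and drift.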